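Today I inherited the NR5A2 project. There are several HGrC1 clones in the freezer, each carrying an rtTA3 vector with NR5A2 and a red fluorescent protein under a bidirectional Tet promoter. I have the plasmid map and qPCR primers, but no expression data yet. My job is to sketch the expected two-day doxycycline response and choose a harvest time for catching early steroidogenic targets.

The map suggests a 10-100-fold climb, but it only tells me what we added. What did the cells already contain? HGrC1 was immortalized using Tet-Off, so it makes tTA. That protein will occupy my promoter in drug-free medium. When I add doxycycline, it will let go and rtTA3 will replace it.

My sketch should therefore be a high, roughly level line. These clones have probably been making NR5A2 since the vector went in, so there may be no early window to catch. Tetracycline-free serum would just keep tTA fully active. Constant expression is known in this host, whereas the level response is my inference and depends on the two activators' strengths.

First, I will read the derivation and write down every added regulator and the promoter behind each immortalizing gene.

Second, I will put a Tet reporter with no rtTA into parental cells. If it is bright and doxycycline dims it, tTA is active. Any tTA PCR also belongs on parental cells, since rtTA3 could amplify too.

Third, I will harvest treated and untreated clones at 0, 24 and 48 hours. With ΔCt defined as transgene Ct minus reference Ct, induction is 2^(untreated ΔCt − treated ΔCt). I must show baseline ΔCt and red fluorescence, because setting time zero to one would conceal the very thing I suspect. Flat and abundant points to a promoter already running, while flat and scarce points to failed delivery or activation.

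Fourth, I will count parental cells grown with and without doxycycline, in case it turns down the immortalizing genes.

If tTA is confirmed, these clones can reveal sustained effects against identically selected fluorescent-protein-only clones. Early targets will need cumate control, transient transfection or a host without tTA. I will label nothing "uninduced" unless its expression is a small fraction of the treated level.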